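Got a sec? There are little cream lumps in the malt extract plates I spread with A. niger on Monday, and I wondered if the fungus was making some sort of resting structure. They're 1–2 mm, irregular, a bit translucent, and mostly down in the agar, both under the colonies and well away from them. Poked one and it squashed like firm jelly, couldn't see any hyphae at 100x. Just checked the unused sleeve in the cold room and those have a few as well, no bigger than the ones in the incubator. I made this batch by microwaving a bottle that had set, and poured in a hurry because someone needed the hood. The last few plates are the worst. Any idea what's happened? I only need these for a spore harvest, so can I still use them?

Those are almost certainly bits of agar that never fully remelted. They're in the uninoculated plates, have no hyphae and squash like jelly, which rules out a fungal resting structure. Microwaves heat unevenly, and the leftover lumps tend to come out in the last plates. Agar starting to set in the bottle as you poured can look much the same.

Yes, use them for your spore harvest. Provided the lawn looks normal and is sporulating well, harvest as usual, going gently with the spreader in case the surface is uneven or soft. Filter through sterile Miracloth or a little glass wool to catch any agar crumbs along with the hyphae. The unused plates are fine for the same job, though I'd pour fresh ones for colony measurements or photographs.

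Next time, loosen the cap and microwave at medium power in short bursts, swirling carefully between them because it can boil over suddenly. Hold the bottle up to the light and keep going until there are no translucent blobs left. Then stand it in a 50 to 55°C water bath, where it can wait until the hood is free.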